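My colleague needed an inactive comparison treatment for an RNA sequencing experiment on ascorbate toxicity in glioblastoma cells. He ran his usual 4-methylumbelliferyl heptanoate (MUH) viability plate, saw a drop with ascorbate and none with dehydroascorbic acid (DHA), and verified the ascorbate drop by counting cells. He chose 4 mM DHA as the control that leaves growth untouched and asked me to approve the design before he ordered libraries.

The counts cover only ascorbate, yet the design depends on DHA doing nothing. At this dose, MUH's esterase signal can look normal in glioblastoma cultures missing up to roughly half their protein. Filtering out genes shared with that control could discard real stress responses.

I asked him to repeat DHA for 24 and 48 hours, read MUH, then fix and stain the same wells for protein with sulforhodamine B, alongside cell counts. If staining and counts fall below untreated values, he must analyze DHA as a weaker active treatment.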